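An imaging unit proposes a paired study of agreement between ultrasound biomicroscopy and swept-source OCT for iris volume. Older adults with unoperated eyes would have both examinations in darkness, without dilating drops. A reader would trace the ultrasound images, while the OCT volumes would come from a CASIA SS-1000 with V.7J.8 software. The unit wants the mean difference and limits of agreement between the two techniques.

For one eye, call the ultrasound volume U, the expert-traced OCT volume T, and the automatic OCT volume T − e. The term e arises because the automatic outlines omit the root on almost every slice and the pupil margin on half or so, or more, even in clear scans. It averages about 3 µL, or 7-10%, and varies widely among eyes.

The uncorrected paired difference is then

D = U − (T − e) = (U − T) + e.

Its mean is shifted by the mean of e, and its variance is

Var(D) = Var(U − T) + Var(e) + 2Cov(U − T, e).

Subtracting 3 µL roughly recentres D but changes none of these variance terms. The limits of agreement would still mix outlining error with differences between the techniques.

To obtain T, edit every OCT slice. Bring the iris to the ciliary body junction and pupil margin, place the recess at the angle apex, adjust errant posterior iris and anterior lens boundaries, and recompute. Report the mean of U − T, with limits 1.96 standard deviations on either side.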